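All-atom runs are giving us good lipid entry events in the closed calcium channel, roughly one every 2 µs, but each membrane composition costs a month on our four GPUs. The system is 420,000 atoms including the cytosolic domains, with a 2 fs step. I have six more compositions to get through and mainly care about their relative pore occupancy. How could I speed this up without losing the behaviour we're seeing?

Use hydrogen mass repartitioning with a 4 fs step, which should nearly double throughput with little effect on equilibrium occupancy. Set non-water hydrogens to about 3 Da, constrain bonds to hydrogen and keep your cutoffs. Run one replica per GPU, which usually beats splitting a simulation across four.

Removing the cytosolic domains and excess water could give another twofold gain, provided they do not shape the gate or fenestrations. Lightly restrain the cut ends and confirm that occupancy and entry rate match a composition you have already run.

Entries are rare, so start replicas from both occupied and empty pores and check that they converge. If lipids seldom leave, use umbrella sampling to compare entry free energies. Martini could screen all six compositions, but only if it reproduces your atomistic entry route. If your pore dewets, an elastic network may keep it wet, so screen both with and without a restraint excluding cavity water. Drying can raise lipid occupancy and erase differences between compositions.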